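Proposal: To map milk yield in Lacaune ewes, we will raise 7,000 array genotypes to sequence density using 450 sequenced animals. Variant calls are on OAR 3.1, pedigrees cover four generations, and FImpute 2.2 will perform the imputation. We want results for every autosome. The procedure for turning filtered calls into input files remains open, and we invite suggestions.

Review: This step joins two lists made independently, one of things measured and one of things to be predicted. Nothing guarantees that the first is well stocked where the second is longest. Where they are badly out of proportion, distinct states can give the same measurements, and prediction deteriorates.

An array can likewise be nearly empty just where sequence calls are densest, probably because the region is duplicated, misassembled or extremely polymorphic. Passing all calls straight through would risk weakened milk yield signals there. It could also defeat your aim of covering every autosome, since FImpute may abandon a chromosome over a few such megabases.

I suggest this wording: "We will first count array markers and sequence variants in non-overlapping 1-Mb windows, flagging marker shortages and variant excesses relative to chromosome medians. Chromosome 10 positions 70–74 Mb will be removed from reference genotypes, target genotypes and map, and the indices renumbered. Any other chromosome that aborts will be rerun without its most extreme flagged block. Remaining windows will be assessed by five-fold cross-validation in the sequenced animals most closely related to our ewes. Associations will be treated as unreliable where the correlation is below about 0.7, and removed intervals reported as untested."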